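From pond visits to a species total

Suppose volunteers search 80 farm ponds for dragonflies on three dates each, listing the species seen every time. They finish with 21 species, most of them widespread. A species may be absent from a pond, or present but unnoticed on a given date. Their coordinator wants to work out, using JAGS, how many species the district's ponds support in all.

Given occupancy ψ and detection p, one pond yields a record with probability ψ(1 − (1 − p)^3). All ponds therefore miss a species with probability m = [1 − ψ(1 − (1 − p)^3)]^80. Average m over a pilot data-augmented fit with Beta(0.001, 1) inclusion.

Near zero, inclusion indicators can mix very slowly, possibly because switching requires every pond to be unoccupied (an untested explanation). Richness R-hat can then exceed 1.5 or become infinite despite long runs. Vary initial indicators, check hyperparameters separately, and report stuck richness traces. Large m generally brings better mixing but wide, often inflated estimates.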